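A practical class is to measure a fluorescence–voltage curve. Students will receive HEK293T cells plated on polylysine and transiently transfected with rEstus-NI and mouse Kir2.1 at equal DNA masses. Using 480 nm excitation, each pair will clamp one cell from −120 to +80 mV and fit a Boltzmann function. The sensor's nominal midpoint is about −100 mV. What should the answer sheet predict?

A nominal value describes a sensor under particular conditions, and this preparation adds an abundant protein to its surroundings. Controlling the input does not guarantee the usual output if that protein affects the sensor. When its amount differs among cells, each cell may have its own curve.

With Kir2.1, expect responses averaging about half the normal size and midpoints lying positive of −100 mV. Strongly expressing cells may approach −50 mV or barely respond. An answer sheet giving the nominal value would penalize students for accurate work.

Kir2.1 changes the indicator itself, probably by packing against it, and the suppression occurs even when the pore cannot conduct. To teach the standard curve, omit the channel. To teach the interference, supply both preparations and have students normalize to −120 mV, calculate ΔF = F(−120) − F(+80), and plot it against current density at −120 mV. Responses should tend to fall as currents grow. Distrust fits to nearly flat curves, and list −100 mV only for the sensor alone.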